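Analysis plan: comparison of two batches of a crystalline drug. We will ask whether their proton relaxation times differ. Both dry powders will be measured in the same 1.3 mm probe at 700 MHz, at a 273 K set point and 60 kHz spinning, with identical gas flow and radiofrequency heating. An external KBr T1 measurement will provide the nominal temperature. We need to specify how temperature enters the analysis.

These data arise from two rotors warmed equally by the same gas, spinning and pulses. KBr T1 and shift thermometers can disagree here by about 10 K and give different spans. Laboratories differ on this, so anyone fitting temperature slopes should compare both on their own probe. Our batches share one thermal condition, however, and any calibration error applies equally to both. One thermometer is therefore sufficient. We will record the T1-derived temperature with its method, apply no adjustment, and compare the relaxation times directly.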